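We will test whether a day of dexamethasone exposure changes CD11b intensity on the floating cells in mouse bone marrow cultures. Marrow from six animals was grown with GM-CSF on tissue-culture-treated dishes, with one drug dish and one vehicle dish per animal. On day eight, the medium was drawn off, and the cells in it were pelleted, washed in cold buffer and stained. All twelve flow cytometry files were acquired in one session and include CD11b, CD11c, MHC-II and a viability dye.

Effect of collection. CD11b intensity can be artificially lowered when tightly attached GM-CSF macrophages are released with warm Accutase, probably because the enzymes cleave surface protein. Such harvests call for a short room-temperature digestion and gentle scraping. Here the cells of interest were collected with their medium and never met a detachment enzyme. That source of loss is absent, and the files will be analyzed in the ordinary way.

Gating. After compensation, we will exclude debris, doublets and dead cells, applying the same gates to both conditions. We will then record the median CD11b intensity of live CD11c-positive cells in each file.

Estimation. For each mouse, we will calculate log2(drug median / vehicle median). The six values will be tested against zero with a two-sided, one-sample t test. Their mean and its 95% confidence interval will be converted back to a fold change.

Reporting. Each pair will be plotted, with viability and MHC-II subset proportions shown alongside. A consistent shift will be read as an effect of dexamethasone on CD11b staining in the floating population.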